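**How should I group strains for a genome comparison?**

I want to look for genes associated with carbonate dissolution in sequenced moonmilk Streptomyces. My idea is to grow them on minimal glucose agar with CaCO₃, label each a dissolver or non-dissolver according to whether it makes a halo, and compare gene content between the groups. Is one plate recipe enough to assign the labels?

**Best answer:** Your “non-dissolver” group could end up containing most of the real dissolvers, undermining the comparison. Many moonmilk Streptomyces stop clearing carbonate when minimal agar contains glucose, even though that sugar encourages some on dilute nutrient agar. Assign labels primarily from minimal agar with 2 g/l CaCO₃ and no added sugar, after 4 weeks at 28°C. Run a parallel set with 5 g/l glucose for the roughly one in ten that need it. Put a strain in your negative group only if it grows and leaves both plates cloudy.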